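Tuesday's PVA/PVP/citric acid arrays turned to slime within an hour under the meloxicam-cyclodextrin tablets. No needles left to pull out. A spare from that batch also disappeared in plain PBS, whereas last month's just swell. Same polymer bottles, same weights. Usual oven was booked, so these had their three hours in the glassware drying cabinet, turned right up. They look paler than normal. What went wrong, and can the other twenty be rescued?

They almost certainly never crosslinked. Citric acid needs about 130 °C to esterify PVA in three hours, and drying cabinets usually run well below that. You've effectively made dissolving needles, and the pale colour fits. The spare vanishing in PBS clears the tablets of blame.

The other twenty can probably be rescued if they've stayed dry, because the citric acid is still there.

- Put two or three in the proper oven, preheated, for your full usual cure. The cabinet time will have contributed little, so don't subtract it. If they've picked up moisture, dry them gently first to avoid bubbles.
- Weigh them and soak in PBS beside one of last month's. Surviving the first hour is encouraging, and similar swelling at 24 h shows a comparable cure.
- Check needle shape and Parafilm insertion on a dry one, then cure the rest if it all matches.

If they still dissolve after a cure at a verified temperature, recast, as the citric acid may have been left out. Recast too if they come out warped or brittle.

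Keep the remainder in a desiccator while you test, and label them as a separate batch, best used for screening. Soaking one spare from every future batch before you thaw skin will catch this cheaply.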